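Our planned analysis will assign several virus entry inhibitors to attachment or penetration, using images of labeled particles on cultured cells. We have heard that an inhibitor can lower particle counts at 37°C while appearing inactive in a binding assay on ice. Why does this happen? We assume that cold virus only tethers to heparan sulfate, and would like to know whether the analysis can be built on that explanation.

The analysis will not assume that mechanism. PDGFR-alpha-Fc halves cytomegalovirus retention on fibroblasts at 37°C, but its apparent sparing of cold binding rests on thin, unmatched evidence. Tethering is one possible explanation, alongside degradation and slowed binding. For each inhibitor, one stock and dose will be compared after 20 and 90 minutes on ice and 20 minutes warm, with and without a 100-minute chase, scoring penetration separately. Immediate warm-only deficits will indicate impaired attachment, and chase-only deficits subsequent loss. Cold deficits confined to 20 minutes will prompt shorter assays. Without any deficit, we will keep the usual assay.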